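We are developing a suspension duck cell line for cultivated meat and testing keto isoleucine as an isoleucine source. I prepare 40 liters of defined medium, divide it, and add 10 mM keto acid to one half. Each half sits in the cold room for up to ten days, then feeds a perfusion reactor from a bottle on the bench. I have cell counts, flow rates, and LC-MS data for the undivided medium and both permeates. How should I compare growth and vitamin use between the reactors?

You still need the most important measurement, which is riboflavin in each half after all additions. Keto isoleucine can deplete this vitamin before the medium reaches a cell, possibly by more than half at your dose. Using the undivided medium as the inlet would assign that loss to your cells, and a shortage could affect growth through the TCA cycle and respiration. The evidence is slight and does not cover duck cell media, so establish the size yourself.

1. Quantify riboflavin in both finished halves, using standard addition or a labeled internal standard to account for ion suppression. Record pH, osmolality and keto acid concentration too.
2. Keep cell-free samples in the cold room, on the bench and under reactor conditions. Assay them over time and set your hold limits accordingly. If the halves always agree, no remedy is required.
3. If they differ beyond assay variability, try shielding the medium from light and adding the keto acid at the last moment or through its own line. You could instead top up riboflavin or lower it equally in a control. These fixes are unproven, so assay the result.
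4. At steady state, multiply the perfusion rate by each reactor's own measured inlet-minus-outlet difference. Subtract the rate of chemical loss in the vessel, then divide by viable cell density.
5. See whether restoring riboflavin alters growth before you ascribe any difference to the keto acid. Lower riboflavin does not necessarily harm a culture.

Other reactions seem to matter less. Thiamine forms adducts when warm but remains essentially undiminished. Cysteine forms thiazolidines that are probably still usable, so its free concentration may understate supply.

To screen your formulation for further reactions, analyze fresh medium at several keto acid doses and flag signals that track dose with R² above 0.8. Put aside any eluting within 0.1 minutes of the additive, as they may be ionization artifacts.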